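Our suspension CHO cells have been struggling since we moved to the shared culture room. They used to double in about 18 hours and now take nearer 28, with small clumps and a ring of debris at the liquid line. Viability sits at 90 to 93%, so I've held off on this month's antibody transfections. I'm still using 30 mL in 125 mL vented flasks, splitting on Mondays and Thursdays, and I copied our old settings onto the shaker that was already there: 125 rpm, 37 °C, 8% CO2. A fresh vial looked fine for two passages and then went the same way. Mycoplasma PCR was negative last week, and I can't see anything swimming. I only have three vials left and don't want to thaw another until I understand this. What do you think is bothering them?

My best bet is that the shaker has a different orbit, so 125 rpm no longer gives the same mixing. A fresh vial declining the same way points to the environment, so keep the other three frozen.

Look up the orbit of both shakers, or tape a pen to the platform and let it trace a circle at low speed on a card held still. Typical settings are 125 rpm for a 19 mm orbit, 120 rpm for 25 mm and 95 rpm for 50 mm. A wider orbit would fit your debris ring, because cells get thrown up the wall and dry there. A much smaller one lets them settle and clump, and needs more speed.

If the orbits match, check these next:

- The temperature may differ from the display because of motor heat or frequent door opening. Log it in a flask of water at your position for a day, then adjust the setpoint or move away from the door.
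- Low humidity may be concentrating the medium. Weigh a flask containing 30 mL on Thursday and Monday, and if it loses more than about 1.5 g, refill the water pan or raise the humidity to around 80%.
- The CO2 sensor may have drifted. Check it with an independent analyzer and recalibrate if needed.

The quickest test is to split one culture into three plain, unbaffled flasks at 0.3 million viable cells/mL, using the same bottle of medium. Keep one as it is, run one at the corrected speed if you can find a matching shaker, and put one in an incubator where someone's CHO cells are thriving. Count daily for two or three passages, since recovery can lag. Let the clumps settle briefly and seed from above them.

If none recovers, try a new medium lot, stored in the dark. Once doubling holds near 18 to 20 hours with viability above 95%, thaw one vial and bank more before restarting transfections.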